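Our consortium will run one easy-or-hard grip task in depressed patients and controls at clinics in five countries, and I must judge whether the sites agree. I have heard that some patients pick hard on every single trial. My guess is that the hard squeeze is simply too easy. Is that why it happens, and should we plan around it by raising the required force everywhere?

It might be, but nobody has shown it. A patient trait, such as using a simple decision rule, is also possible. You could pilot a higher force, but do not count on it as a cure.

The pattern itself does occur. In some samples, around a quarter of mostly medicated patients always go hard, about triple the control rate, making depressed groups look more willing at low reward. Laboratories do not all find this, so your sites could disagree merely through having different shares of these people.

Count them by group at every site. Estimate each site's patient-control difference at low reward, at high reward and in the change between them, with confidence intervals, both including and excluding them. Then compare sites under each version, remembering that wider intervals after exclusion can resemble agreement. A high-reward deficit found only after exclusion stays provisional, even across sites, since removing extra top scorers lowers patient means everywhere.

Keep a common protocol, and unless these participants prove rare, balanced and uninfluential, report site agreement both ways.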